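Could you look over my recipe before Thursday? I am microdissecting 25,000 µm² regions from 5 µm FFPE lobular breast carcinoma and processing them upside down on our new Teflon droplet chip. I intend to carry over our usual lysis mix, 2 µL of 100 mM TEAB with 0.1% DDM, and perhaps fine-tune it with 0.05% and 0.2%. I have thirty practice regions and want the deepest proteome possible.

Your series omits the likeliest winner, which is no DDM at all. On this chip, counts tend to drop as detergent goes up, without a low-dose sweet spot. Your mix guards against adsorption that Teflon probably already minimises. Its volume also dries too quickly, and its buffer is stronger than ideal.

1. Make 13 µL of 25 mM TEAB in water your default.
2. Assign ten matched regions each to 0%, 0.02% and 0.1% DDM in that buffer. Experience elsewhere is mixed, so this check matters.
3. Invert onto a prechilled plate, heat for 40 minutes at 90 °C with the block uncovered, and allow five minutes to cool.
4. Pipette in 2.5 µL of 10 ng/µL trypsin/Lys-C and rehang for 60 minutes at 37 °C.
5. Acidify with 1 µL of 10% formic acid, then spin into conditioned C18 tips at 800 × g for one minute.
6. Search each arm alone, without fixed cysteine alkylation, and include reagent and empty-membrane blanks.

Bring detergent back only if it clearly improves depth or reproducibility.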